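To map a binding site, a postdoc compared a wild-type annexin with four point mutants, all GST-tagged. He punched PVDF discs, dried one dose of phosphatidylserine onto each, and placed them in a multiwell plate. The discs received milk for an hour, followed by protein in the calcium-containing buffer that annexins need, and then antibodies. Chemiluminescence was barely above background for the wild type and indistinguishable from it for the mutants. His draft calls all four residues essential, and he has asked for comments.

The conclusion is premature, because the discs were blocked before they saw any annexin. Doing so can reduce a real lipid signal to nothing, and with the wild type so faint, a partly active mutant would look dead. Milk proteins may physically cover the head groups, although that mechanism is unproven. Cutting the membrane into discs does not remove the problem.

He should repeat the experiment with blocker and annexin arriving together. For each variant, he should prepare fresh binding buffer containing 5% skimmed milk, 0.1% Tween 20 and 1–5 µg/mL protein, keeping the concentration equal across variants and retaining the calcium. Each dried disc then goes straight into its mixture and rocks for 1.5 hours at room temperature, followed by four 10-minute washes and antibody detection. The abundant milk protein will still coat the PVDF.

The benefit is not established for his buffer, so he should run pre-blocked discs with the same annexin incubation time and exposure. Solvent-only discs and GST alone will test specificity. If the wild type remains weak, he should raise the lipid concentration.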